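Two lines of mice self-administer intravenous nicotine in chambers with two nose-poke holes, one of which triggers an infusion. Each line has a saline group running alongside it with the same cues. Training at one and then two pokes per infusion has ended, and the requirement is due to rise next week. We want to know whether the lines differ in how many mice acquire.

When infusions are cheap, poking both holes can earn plenty of drug, so a reinforced mouse may show no preference until the price rises. Dropping it penalizes the line that discriminates later. It follows that mice with substantial intake should advance even without a preference. Since undrugged mice poke too, define substantial as exceeding the line's concurrent saline mean + t × SD/√n, the upper 95% confidence limit for n controls. Count those reaching two active pokes per inactive poke, within a prespecified escalation window, as late acquirers. Report acquisition with and without them.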